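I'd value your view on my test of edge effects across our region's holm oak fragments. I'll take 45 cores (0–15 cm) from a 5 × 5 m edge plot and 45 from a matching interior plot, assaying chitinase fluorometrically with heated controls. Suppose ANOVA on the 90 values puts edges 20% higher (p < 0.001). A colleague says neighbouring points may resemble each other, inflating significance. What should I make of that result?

ANOVA judges a difference against the variation among independent replicates, so I first ask what has been replicated here. Chitinase follows fungal biomass, roots, litter and moisture, all of which vary in patches. Cores in a 5 × 5 m plot sit roughly 75 cm apart and may all lie beneath the same oak.

Could that dependence be mild enough to ignore? For your regional question, plots would have to differ hardly at all except through edge position. Yet two interior plots could easily differ by 20%. You have 45 subsamples of one edge and 45 of one interior, which means one replicate of each. The heated controls deal with assay background, and a spatial correction might improve the error estimate within these plots, but neither supplies the missing variation among fragments.

So I would take the result as showing that this edge plot measured 20% higher than this interior plot. The p-value is probably too small even for that comparison, and it cannot establish an edge effect across the region.

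I'd spread the same 90 cores over 15 fragments, each with a paired edge and interior plot and three well-spaced cores per plot. Then analyse the 15 paired differences, or fit a mixed model with plots nested within fragments. If the edges are consistently higher there, you will have evidence for your claim.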